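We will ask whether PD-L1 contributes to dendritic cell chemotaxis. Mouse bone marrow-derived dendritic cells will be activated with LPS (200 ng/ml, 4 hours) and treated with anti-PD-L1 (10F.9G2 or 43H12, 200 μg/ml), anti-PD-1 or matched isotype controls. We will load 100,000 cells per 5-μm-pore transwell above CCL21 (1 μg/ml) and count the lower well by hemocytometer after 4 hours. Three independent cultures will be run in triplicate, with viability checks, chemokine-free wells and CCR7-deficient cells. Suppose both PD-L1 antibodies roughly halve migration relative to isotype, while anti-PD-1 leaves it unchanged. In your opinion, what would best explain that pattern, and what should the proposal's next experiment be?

The useful clue is what the antibodies share. 10F.9G2 blocks PD-L1 binding to both PD-1 and CD80, whereas 43H12 selectively blocks CD80 binding. Activated dendritic cells carry PD-L1 and CD80 paired on the same membrane.

Your controls do differ from the treatment in another way: isotypes don't coat the cells, and anti-PD-1 probably binds sparsely, so the effects of coating don't cancel. Could bound IgG simply keep CCL21 from CCR7? That seems unlikely. CCL21 is small, is supplied at roughly 80 nM, and binds a different protein, so halving migration would require extensive shielding. Crosslinking, Fc receptor engagement or clumping is more credible and worth controlling, although the shared CD80 blockade offers a more direct explanation.

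The likeliest reading is that the cis PD-L1:CD80 interaction supports chemotaxis independently of PD-1. Next, repeat the assay with wild-type, CD80-deficient and PD-L1-deficient cells, each with and without antibody. Include Fab fragments and an isotype-matched antibody that binds a comparably abundant surface protein, and check surface CCR7 and clumping. If the interaction is required, both knockouts should migrate poorly with no further antibody effect, and Fabs should still inhibit wild-type cells. Persistent inhibition without CD80 would instead point to PD-L1 ligation or Fc effects.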